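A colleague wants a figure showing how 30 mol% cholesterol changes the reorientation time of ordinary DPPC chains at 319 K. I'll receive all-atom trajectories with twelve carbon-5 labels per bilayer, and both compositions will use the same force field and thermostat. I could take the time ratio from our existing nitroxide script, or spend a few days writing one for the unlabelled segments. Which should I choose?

Mismatched simulation settings would be the first suspect in such a comparison, but these will be identical. The real gamble is assuming that a ratio cancels whatever is peculiar to a tag. It cancels a constant handicap, but a handicap that grows with the treatment stays in the answer.

If cholesterol hinders the nitroxide more than its neighbours, my figure would show a chain slowdown that belongs mostly to the label. That can happen in simulated fluid DPPC: the label's time roughly doubles, while the host segment gains a lot of order and keeps nearly the same effective time. A cone model with fixed diffusion misses too, predicting faster relaxation. The cause hasn't been pinned down and other labs' findings are mixed, so I should check rather than assume a ratio of one.

I'll write the new script. It will use the normalised cross product of both C–H bonds at sn-2 carbon 5, since a single bond isn't equivalent to the label's axis. Once each second-rank correlation curve has flattened, I'll fit two exponentials and a plateau, then show order and weighted mean time in separate panels, with host and label side by side.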